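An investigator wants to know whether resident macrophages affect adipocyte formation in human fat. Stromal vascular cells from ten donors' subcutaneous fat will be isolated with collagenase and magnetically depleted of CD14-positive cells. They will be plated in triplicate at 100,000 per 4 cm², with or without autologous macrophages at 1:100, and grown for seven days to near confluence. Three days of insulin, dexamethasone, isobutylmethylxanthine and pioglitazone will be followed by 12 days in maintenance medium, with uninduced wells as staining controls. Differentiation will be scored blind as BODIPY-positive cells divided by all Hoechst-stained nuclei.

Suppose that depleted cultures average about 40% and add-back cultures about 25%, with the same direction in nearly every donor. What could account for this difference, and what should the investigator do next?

Let's start with the denominator, since macrophage nuclei count too. To turn 40% into 25% with adipocyte numbers unchanged, we need 60% more nuclei. We added only about 1,000 macrophages per 100,000 cells, and human tissue macrophages divide little, so their nuclei cannot plausibly do that.

Could they instead change stromal growth during the first week? We would need a large excess of non-differentiating cells, or cultures left too sparse to differentiate well. Both arms start at the same density and reach near confluence before induction, which limits either effect. A modest growth difference is possible, but it is unlikely to explain fifteen percentage points.

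Our likeliest reading is therefore that resident macrophages suppress adipocyte formation. Both arms underwent the same depletion, and even a few macrophages have weeks to condition the medium with inhibitors such as TNF or IL-1β.

Next, we should extract total nuclei and adipocytes per area from the existing images, expecting similar totals but fewer adipocytes, and confirm with PPARγ, FABP4 or adiponectin. Then we can titrate the macrophages and compare direct coculture with transwells or conditioned medium. If inhibition transfers without contact, we neutralise candidate cytokines.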